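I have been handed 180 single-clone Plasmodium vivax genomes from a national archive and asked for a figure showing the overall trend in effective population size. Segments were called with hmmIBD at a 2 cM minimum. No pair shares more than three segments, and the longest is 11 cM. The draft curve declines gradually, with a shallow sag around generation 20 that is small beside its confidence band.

I recall that segments younger than 1.5 generations can make IBDNe sag there despite accurate calls. Removing them helps in simulations but is difficult in practice, and longer cutoffs spare them while harming older estimates. That requires immediate relatives, however. My pairs share at most 33 cM, far below a quarter of the genome, so there are none to prune.

I will keep all samples and the 2 cM minimum, and report the decline with its intervals. Other groups' results are mixed, so I will routinely check performance against a matched simulation.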